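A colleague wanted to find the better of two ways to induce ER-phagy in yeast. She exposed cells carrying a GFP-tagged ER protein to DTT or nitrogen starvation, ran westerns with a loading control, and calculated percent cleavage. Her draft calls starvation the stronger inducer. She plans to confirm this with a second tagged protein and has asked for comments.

The conclusion is premature. DTT can inhibit the vacuolar enzymes that liberate GFP, so it could move more ER yet yield less cleavage. A second reporter would inherit that bias. Evidence for outright reversal is limited, so she should test the order without relying on digestion. In fission yeast, she should compare membrane-containing autophagosomes per cell by electron microscopy in fusion-defective fsc1Δ, at matched times. In budding yeast, where DTT sends ER into vacuoles without autophagosomes, she should image the share of reporter inside vacuoles, subtracting the untreated share.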